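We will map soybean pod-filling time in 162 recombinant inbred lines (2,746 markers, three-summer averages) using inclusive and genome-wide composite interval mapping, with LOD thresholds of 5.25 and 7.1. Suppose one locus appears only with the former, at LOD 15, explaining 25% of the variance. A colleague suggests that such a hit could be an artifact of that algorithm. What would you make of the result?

The first consideration is the strength of the signal. A LOD of 15 is far above both thresholds, so this is not a marginal peak that happened to clear the more lenient one. Assuming the thresholds were set for genome-wide testing, chance is a poor explanation. Averaging three summers also limits the influence of one unusual season.

The figures are consistent with each other. In 162 lines, a locus explaining 25% of the variance would give a LOD of roughly 10 on its own, and accounting for other loci could readily raise that to 15. The marker number should provide ample coverage for a population of this size.

Could the algorithm have created it? Inclusive composite interval mapping adjusts the phenotype using selected markers, and it can inflate peaks when tightly linked cofactors take opposing effects or the local map is wrong. Producing a quarter of the variance from nothing would require a substantial failure of that kind. The only hint of one is the second method's silence. That is somewhat surprising for so large an effect, but the methods model the background and select loci differently, and the second may have shifted the signal or divided it among linked positions. Non-detection does not itself demonstrate a zero effect.

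The colleague's suggestion can be answered from the existing data by comparing pod-filling time between the two parental genotype classes at the nearest marker. A locus of this size should separate them by roughly one phenotypic standard deviation, without any cofactors. Only a much weaker separation would give good reason to suspect the model.

I would treat this as a probably real, substantial QTL and take it forward, reporting that one method detected it and including that genotype comparison. The 25% is likely to be somewhat overestimated, as discovery estimates usually are.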